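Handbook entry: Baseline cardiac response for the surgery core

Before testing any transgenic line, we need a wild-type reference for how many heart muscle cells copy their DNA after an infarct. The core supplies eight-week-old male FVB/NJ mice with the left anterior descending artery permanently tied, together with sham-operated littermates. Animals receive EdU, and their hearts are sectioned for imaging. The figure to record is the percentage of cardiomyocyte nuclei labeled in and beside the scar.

Cardiomyocyte DNA synthesis in these mice peaks around days 12–15, and EdU marks only cells replicating shortly after dosing.

1. Inject 200 µg intraperitoneally daily on days 12–15, because first-week dosing captures roughly a tenth as much or less. Harvest on day 17.
2. Score thousands of cardiomyocyte nuclei per zone, because even peak labeling is only about 0.5% in the border and 2% in the infarct.
3. If only interstitial cells label, try neighboring four-day windows before recording no response, because the timing rests on limited evidence.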